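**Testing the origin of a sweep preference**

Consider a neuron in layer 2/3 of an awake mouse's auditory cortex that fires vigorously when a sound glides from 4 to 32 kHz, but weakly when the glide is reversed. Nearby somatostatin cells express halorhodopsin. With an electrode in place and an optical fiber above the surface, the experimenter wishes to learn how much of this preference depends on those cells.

Complete silencing seems the cleanest test, but inhibition also keeps the cortex stable. Withdrawing too much can extinguish sensory responses and produce irreversible bursting. A bright calibration series may therefore spoil all subsequent trials, illuminated or not, and plausibly conceal the cells' contribution.

Begin by recording spontaneous and evoked activity before any exposure. Next, raise brief pulses from a dim level, without sound, only until spontaneous population firing clearly increases. Hold that intensity. Because brightness is a poor guide to suppression, judge it by 100 × (on − off)/off, with 25–100% as a working range.

Interleave the conditions, subtract each one's own 200 ms presound baseline, and set negative responses to zero. Compare |U − D|/(U + D), where U and D denote upward and downward responses. Any reduction will probably be partial.

The danger of lasting change has not been quantified, and laboratories differ in what they see under bright light. Check each preparation by comparing light-off firing, burstiness, and sound responses before calibration, afterward, and at the session's end. Persistent changes leave a null result unresolved.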